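Seeing a wheat line riddled with bunt fungus in the greenhouse, you might declare its resistance gene useless. Yet the line may hold up well outdoors. Long artificial chilling probably weakens some resistances while helping the infection.

You could misjudge Staphylococcus aureus too. In broth, it stops growing when targocil blocks export of a wall polymer. In serum, it can keep accumulating that polymer at far higher doses, and nobody knows why. Each time, weakness in a substitute environment fails to carry over.

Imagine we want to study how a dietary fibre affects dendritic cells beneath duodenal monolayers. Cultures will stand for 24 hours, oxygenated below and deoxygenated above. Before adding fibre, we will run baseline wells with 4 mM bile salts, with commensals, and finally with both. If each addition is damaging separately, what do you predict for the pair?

You are being asked to forecast a whole environment from partial ones. The separate additions are our greenhouse and our broth, and summing their harms would have you cancel the fibre study.

In fact, your starting expectation should be an intact barrier, with less TNF-α than bacteria alone provoke. Bile and commensals can cancel each other's damage here. That is a peculiarity of this system, thinly documented and unexplained. So choose your dose with everything present: try 0, 2, 4 and 8 mM, measure cell death and dye leakage, and keep the healthy combined condition nearest 4 mM, however bad its separate controls look.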